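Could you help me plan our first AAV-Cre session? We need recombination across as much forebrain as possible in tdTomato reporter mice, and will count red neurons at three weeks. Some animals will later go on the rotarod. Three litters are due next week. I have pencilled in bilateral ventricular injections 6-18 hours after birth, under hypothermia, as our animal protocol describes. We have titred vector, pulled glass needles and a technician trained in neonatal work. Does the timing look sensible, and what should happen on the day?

Your timing is sensible. I would move it if the pups were receiving medetomidine, midazolam and fentanyl with antagonists, because that regimen can kill mice treated before about 48 hours, even after they have apparently recovered. Yours will be anaesthetised by cooling, which is how first-day schedules were developed. Keep the early slot and benefit from the better spread.

1. Inspect the cages at least twice daily and record when each litter arrives, so that you can meet your window.
2. Confirm that the pups are active and have milk in their stomachs. Leave out any litter that is already dwindling.
3. Allocate animals within each litter. For the rotarod, include untreated and cooling-only groups, plus a control vector without Cre.
4. Thaw the vector on ice, load a needle, check that it flows and prepare a warm recovery area.
5. Take a few pups at a time. Cool each as your protocol specifies, with a barrier protecting its skin from the ice, until it no longer responds to a gentle toe pinch.
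6. Locate the ventricles using your approved landmarks and depth. Slowly deliver no more than 2 µL into each, and pause before withdrawing to limit backflow. Stay within the permitted cooling time and provide the analgesia agreed with your veterinarian.
7. Rewarm each pup gently until it is pink, breathing steadily and moving. Return it to the nest and watch that the mother gathers it in.
8. Look at breathing, colour and feeding several times over the first 24 hours and daily thereafter, using the untreated littermates as your reference.
9. At three weeks, count labelled neurons in matched sections from the front to the back of the forebrain. If labelling is patchy, check needle placement and then consider titre, capsid or additional sites.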